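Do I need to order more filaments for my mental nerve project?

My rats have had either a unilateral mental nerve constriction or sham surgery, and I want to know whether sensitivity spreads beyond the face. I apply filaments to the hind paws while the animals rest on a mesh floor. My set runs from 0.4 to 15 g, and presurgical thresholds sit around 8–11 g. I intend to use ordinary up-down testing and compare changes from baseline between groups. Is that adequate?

Best answer: Yes, your current set will do.

Heavier filaments become necessary when you test the chin of a rat that has been trained to rear and eat from your fingers. The food stops it from investigating the filament, but thresholds under those conditions average roughly 16–32 g, so the series has to extend to 40 g.

You are testing the paws of resting animals. Nobody is feeding them during the stimulus, and their baselines already fall inside your range, with plenty of room to detect a decrease. Biscuit training and fasting would add nothing.

Let the rats settle, start near the middle of the series and press the plantar surface until the filament bends. Choose the next weaker filament after a brisk withdrawal and the next stronger after no response. Once you have six responses around threshold, calculate 10^(X + kδ). Here X is log10 of the final force in grams, k comes from Dixon's table and δ is your set's mean log spacing. Then compare each paw's change between injured and sham groups, as you planned.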